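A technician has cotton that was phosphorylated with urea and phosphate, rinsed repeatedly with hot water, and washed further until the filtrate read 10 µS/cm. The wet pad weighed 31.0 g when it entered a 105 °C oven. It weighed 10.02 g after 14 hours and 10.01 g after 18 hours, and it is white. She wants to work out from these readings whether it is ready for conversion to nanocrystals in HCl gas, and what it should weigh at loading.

Each oven reading is the sum of three contributions: lasting solids, water, and any urea with its labile products. We can write m(t) = B + W(t) + R(t).

At 105 °C, W vanishes early. Where urea is present, R declines almost linearly for about a day and a half and then tails off. With initial dry solids S containing a urea mass U, B is approximately S − U, so m/S approaches 1 − U/S. An unwashed mixture needs two to three days to get there. If it is removed while merely dry and white, it blackens irreversibly as soon as HCl gas reaches it.

This pad, however, was thoroughly washed before drying. Urea dissolves readily in water and leaves with the salts, so R is effectively zero. The equation reduces to m(t) = B + W(t), and ordinary drying to constant weight is the right criterion.

1. Compare the last readings. They differ by 0.01 g, or 0.1%, over four hours. Take B as 10.01 g and stop heating.

2. Calculate the loading weight. For a moisture fraction f, it is B/(1 − f). At 6% moisture, this gives 10.01/0.94, or about 10.65 g.

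3. Blend the pad and leave it in room air until it approaches that weight, allowing for transfer losses.

4. Expose it to about 1.1 bar HCl for four hours at room temperature. The expectation that washed material stays pale rests on reasoning rather than direct testing, and a pinch exposed beforehand will confirm it.

5. Purge the gas, suspend the solid and bring it to pH 6.5. If it will be titrated, exchange any ammonium using 1 M HCl.

6. Wash to under 50 µS/cm and microfluidize.

Her readings mean what they appear to mean, and she can proceed without further oven time.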